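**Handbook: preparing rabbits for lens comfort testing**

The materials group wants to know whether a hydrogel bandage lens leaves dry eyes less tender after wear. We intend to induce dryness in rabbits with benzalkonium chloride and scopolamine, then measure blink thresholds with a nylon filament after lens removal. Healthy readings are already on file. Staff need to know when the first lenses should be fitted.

Pilot at least three weeks of uninterrupted induction before choosing a fitting date.

1. Repeat filament and slit-lamp examinations alongside saline controls, because the limited guinea pig evidence may not transfer to rabbits.
2. Continue through early numbness, within veterinary humane endpoints. Guinea pigs on 0.2% benzalkonium chloride plus scopolamine are barely responsive near day 10, yet hypersensitive by day 21, so a one-week baseline could mislead.
3. Set the baseline when dry eyes are hypersensitive and ulcers and edema have largely resolved.
4. Keep inducing throughout testing, since recovery after withdrawal could mimic comfort.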